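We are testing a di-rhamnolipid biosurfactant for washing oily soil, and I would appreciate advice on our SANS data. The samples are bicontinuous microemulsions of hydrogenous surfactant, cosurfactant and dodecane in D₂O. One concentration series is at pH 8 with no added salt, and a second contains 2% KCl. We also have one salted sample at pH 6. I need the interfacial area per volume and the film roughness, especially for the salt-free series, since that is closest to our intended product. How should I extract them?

The natural first move is to fit I = Kq⁻⁴exp(−q²t²) at high q and convert K to an area, but your salt-free samples may have no range where that law holds. Deprotonated di-rhamnolipid can show a broad shoulder across the entire tail, and a forced fit may give an area around half again the geometric expectation. Even without a shoulder, sugar headgroups probably add intensity that depresses the roughness t and exaggerates S/V.

Begin with the peak, using the Teubner–Strey model to get the period d and correlation length ξ. Bear in mind that strong multiple scattering can reduce ξ.

Next, pin down the incoherent background independently, because the fit could otherwise absorb real signal into it. Subtract it and obtain trial values of K and t.

Now comes the most important check. Graph q⁴exp(q²t²)I versus q, and repeat with other credible backgrounds and t values. You need a flat stretch past the peak. If a bump or upward trend remains, reject the model for that sample. Do not trim the range around it or count on a multiple-scattering correction to remove it.

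Then calculate S/V = πφ(1−φ)K/Q, where φ is dodecane's share of the oil-plus-water volume and Q = ∫q²I dq is handled uniformly. Form the ratio (d/2)(S/V)/[φ(1−φ)], and suspect inflation if it clearly exceeds 6–7. Matching K/(2πΔρ²) offers no reassurance, as it uses the same K. Within each series, d against S/V should have a log–log slope of −1 once strongly shouldered samples are excluded.

Salt and lower pH should weaken the shoulder, so those samples help with diagnosis, but their areas cannot stand in for the salt-free ones.

Publish d and ξ for everything, with apparent S/V and t only where you find a plateau. For the rest, withhold both and, if needed, offer S/V ≈ 14φ(1−φ)/d as a model-dependent estimate. The shoulder is known from only this surfactant system, and identifying its origin would take contrast variation.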